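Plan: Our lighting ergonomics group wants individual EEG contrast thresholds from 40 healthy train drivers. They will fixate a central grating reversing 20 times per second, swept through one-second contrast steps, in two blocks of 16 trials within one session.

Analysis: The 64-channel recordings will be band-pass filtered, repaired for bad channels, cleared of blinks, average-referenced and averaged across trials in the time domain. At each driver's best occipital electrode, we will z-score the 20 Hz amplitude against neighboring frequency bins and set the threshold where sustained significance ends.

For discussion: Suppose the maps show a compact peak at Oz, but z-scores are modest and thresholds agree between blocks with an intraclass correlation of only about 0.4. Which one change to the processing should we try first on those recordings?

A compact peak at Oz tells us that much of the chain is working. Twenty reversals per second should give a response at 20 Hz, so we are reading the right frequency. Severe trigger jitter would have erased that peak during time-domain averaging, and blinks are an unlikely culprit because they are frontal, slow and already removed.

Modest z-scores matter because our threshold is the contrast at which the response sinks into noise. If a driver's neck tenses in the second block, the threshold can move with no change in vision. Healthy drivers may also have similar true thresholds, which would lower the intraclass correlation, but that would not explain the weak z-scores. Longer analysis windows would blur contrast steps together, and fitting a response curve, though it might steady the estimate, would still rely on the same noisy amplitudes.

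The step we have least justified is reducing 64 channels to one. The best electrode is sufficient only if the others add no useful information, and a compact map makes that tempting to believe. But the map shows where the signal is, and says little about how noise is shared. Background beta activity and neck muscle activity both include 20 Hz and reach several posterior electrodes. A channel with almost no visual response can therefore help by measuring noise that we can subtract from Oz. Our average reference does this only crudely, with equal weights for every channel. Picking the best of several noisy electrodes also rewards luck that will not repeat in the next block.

Which channels, then, share the most noise with Oz while carrying appreciably less of its response? With a peak this compact, its immediate neighbors are good candidates. Subtracting them will cost some amplitude, but it should remove proportionally more of the background, and that ratio governs our z-scores. Learning weights for all 64 channels from 16 weak trials would risk fitting noise, whereas a fixed local reference needs no fitting. Reading it at Oz also removes the luck of choosing an electrode.

We should first replace the average reference with the mean of Oz, O1, O2, POz and Iz, and put the resulting Oz signal through the same threshold rule. This approximates a Laplacian, and including Oz in the reference only rescales it. Each channel now weighs heavily, so we should confirm that all five are clean. We should then compare z-scores and agreement between blocks under both references, because the gain could be small if noise is mostly independent between electrodes or our drivers have very similar true thresholds.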